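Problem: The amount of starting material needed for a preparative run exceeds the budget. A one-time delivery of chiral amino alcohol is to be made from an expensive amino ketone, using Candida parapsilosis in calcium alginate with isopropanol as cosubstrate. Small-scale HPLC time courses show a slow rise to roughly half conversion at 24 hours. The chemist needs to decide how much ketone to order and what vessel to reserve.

Remedy: Test zinc-gelled beads before placing the order. Sizing the run from the calcium data treats that conversion as fixed, yet fresh zinc alginate can take sluggish ketones, including amines, much further. Its known drawback is faster decline over repeated cycles, which a one-time delivery avoids.

Drip equal portions of one cell and alginate slurry into chilled 2% w/v zinc chloride and calcium chloride. After 12 hours, wash each three times in 50 mM Tris (pH 7.5). Run both at 30 °C with 0.3 g beads per mL of 25 mM Tris (pH 7.0), 10 mM ketone and 4% v/v isopropanol. Assay at 2, 4, 8 and 24 hours, and confirm optical purity. Few substrates have been examined, so budget only on a gain you have measured.

For the better beads, calculate mmol of ketone as target mmol of alcohol ÷ (fractional conversion × fractional workup recovery). Allow 100 mL of reaction per mmol, plus room for beads and shaking. Raising conversion from one half to three quarters would cut both the order and the volume by a third.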